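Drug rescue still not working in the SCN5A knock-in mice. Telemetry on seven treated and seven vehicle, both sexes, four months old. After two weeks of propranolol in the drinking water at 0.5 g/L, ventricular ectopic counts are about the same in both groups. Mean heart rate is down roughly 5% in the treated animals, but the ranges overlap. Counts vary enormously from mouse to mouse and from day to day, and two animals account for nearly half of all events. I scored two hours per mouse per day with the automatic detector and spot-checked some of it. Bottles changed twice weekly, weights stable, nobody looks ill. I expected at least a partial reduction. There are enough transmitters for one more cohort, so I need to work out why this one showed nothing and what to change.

My best bet is that this cohort couldn't have shown a partial effect. With seven per group, two dominant animals and two hours scored daily, even a halving could disappear. Underdosing comes next, since a 5% fall in heart rate doesn't establish blockade. I'll hold the remaining transmitters and work through these in order.

1. Rescore what I have. I'll use full 24-hour records where available, separating light and dark phases. I'll validate the detector blind, starting with the two outliers, because movement artefact can pass for ectopy. Counts need a negative binomial model with mouse as a random effect and any pretreatment data as a covariate.

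2. Check blockade in the current mice. Isoproterenol at about 0.1 mg/kg intraperitoneally should produce much less tachycardia in treated animals. I'll also weigh bottles and sample plasma late in the light phase, when drinking is low. If blockade is poor, I'll pilot osmotic minipumps at around 10 mg/kg/day and titrate against that challenge.

3. Check whether the ectopy is adrenergic. Events clustering during rest or after pauses would argue against propranolol helping. If the variant increases late sodium current, mexiletine is my positive control and fallback. If it causes loss of function, sodium channel block could make things worse, including from high-dose propranolol.

4. Make the next cohort a crossover. After 10 to 14 days of surgical recovery, I'll record 72 hours of baseline, then give two weeks each of drug and vehicle with a week of washout. I'll randomise order within sex and baseline burden, set any minimum burden beforehand, and use the existing variability to check power.

If spontaneous events are still too erratic, I'll switch to a standardised provocation, piloted in the mice already implanted. If ectopy remains unchanged with confirmed blockade and a tight confidence interval, I'll accept that propranolol doesn't rescue this line.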